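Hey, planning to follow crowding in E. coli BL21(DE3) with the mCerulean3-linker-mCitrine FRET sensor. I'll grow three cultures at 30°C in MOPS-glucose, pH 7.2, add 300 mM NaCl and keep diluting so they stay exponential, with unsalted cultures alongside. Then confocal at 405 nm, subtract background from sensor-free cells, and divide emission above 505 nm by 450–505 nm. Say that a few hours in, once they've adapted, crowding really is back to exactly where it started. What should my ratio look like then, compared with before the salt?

Within seconds of the salt arriving, your cells lose water and the sensor compresses, raising FRET. Over the following minutes they accumulate potassium and glutamate, then make trehalose and resume growth. Hours later, you are imaging rehydrated cells containing largely new sensor.

Acidification could dim mCitrine and lower the ratio, but its pKa is about 5.7, while growing E. coli holds its cytoplasm near 7.5. Losing even 5% of the acceptor would need a sustained fall to roughly 6.9. The pH disturbance after an upshift is transient and tends to be alkaline, so that is unlikely in adapted, buffered cultures.

Slower growth also gives each sensor longer to mature. As a rough illustration, with a 20-minute acceptor maturation half-time, lengthening the doubling time from 90 to 120 minutes raises the mature fraction from 82% to 86%. The ratio would move by less than that, since donor emission contributes to both channels, and greater donor maturation pushes slightly the other way. This could leave a small offset, but is unlikely to resemble the initial jump.

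The cells also keep responding on the slide, so image them promptly in their own medium. A salt-free wash or pad would swell them, but matched medium avoids that.

If crowding has returned to its starting level, your ratio should be back at about its pre-salt value and close to that of the unsalted cultures, after a transient rise just after the upshift.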